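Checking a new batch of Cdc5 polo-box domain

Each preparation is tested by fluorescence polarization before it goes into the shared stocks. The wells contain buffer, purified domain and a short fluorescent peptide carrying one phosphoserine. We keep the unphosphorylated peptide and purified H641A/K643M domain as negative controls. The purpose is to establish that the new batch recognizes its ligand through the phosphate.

1. Use H641A/K643M as the negative control. This pincer mutant misleads in cells, where much of its recruitment to cohesin survives and a cleft mutation is needed. Here the ligand is an isolated phosphopeptide in vitro, and losing the pincer cripples that binding.
2. Titrate both proteins over the same concentrations with the peptide held constant, so that the curves are comparable.
3. Repeat with unphosphorylated peptide to reveal binding that needs no phosphate.
4. Accept the batch if it binds the phosphopeptide and both controls show much weaker binding.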